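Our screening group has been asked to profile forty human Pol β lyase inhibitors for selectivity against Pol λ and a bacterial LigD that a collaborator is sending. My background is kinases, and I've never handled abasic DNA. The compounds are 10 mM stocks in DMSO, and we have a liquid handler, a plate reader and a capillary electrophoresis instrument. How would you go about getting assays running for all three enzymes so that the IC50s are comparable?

I'd run one capillary electrophoresis assay for all three, measuring 5′-deoxyribose phosphate (dRP) removal from the same DNA.

Order a nicked duplex whose downstream strand has a 5′ phosphate, an extra, unpaired terminal deoxyuridine and 3′ FAM. Make sure every template base is paired. Pol β and Pol λ accept a one-nucleotide gap, but B. subtilis LigD appears to need it filled first, and your collaborator's may too. Give the upstream strand a 3′ dideoxy end to prevent sealing. Generate dRP just before use with uracil-DNA glycosylase for 15 minutes at 37 °C. It decays spontaneously, so keep it cold and avoid Tris.

Start with 50 mM HEPES pH 7.5, 50 mM KCl, 1 mM DTT, 0.5 mM EDTA and 0.01% Tween 20. Confirm LigD activity first, as it is your least certain reagent, also trying magnesium or 0.6 mM MnCl₂ in place of EDTA. As with ATP in kinase assays, match substrate relative to Km, or stay well below all three values. Titrate each enzyme to about 20% conversion, noting that high enzyme concentrations put a floor under IC50s.

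Run duplicate ten-point, threefold dilutions from 100 µM at 1% DMSO, with a fixed 15-minute preincubation. Quench with fresh 100 mM sodium borohydride to stabilise remaining dRP, leaving plates unsealed while hydrogen evolves, then desalt. Include no-enzyme, DMSO and reference inhibitor wells on every plate.

If the peaks won't resolve, shorten the labelled strand or use 20% urea PAGE. A fluorogenic plate assay only pays off for larger sets. Check compounds that hit all three for DNA binding or reaction with the dRP aldehyde.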